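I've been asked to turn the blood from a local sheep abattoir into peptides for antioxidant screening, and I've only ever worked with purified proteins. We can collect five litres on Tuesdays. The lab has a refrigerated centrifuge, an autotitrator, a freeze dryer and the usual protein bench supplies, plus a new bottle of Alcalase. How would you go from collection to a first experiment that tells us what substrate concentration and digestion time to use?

I'd start with plasma, which behaves more like your purified proteins and avoids most of the haem that confounds antioxidant assays. One litre of blood is plenty.

- Collect from inspected animals, with local biosafety approval, straight into 100 mL of 4% trisodium citrate per 900 mL of blood. Mix gently and chill without freezing.
- That day, spin at 3,000 g for 15 minutes at 4 °C. Pool the plasma, measure protein (expect 50 to 70 g/L) and freeze aliquots.
- Keep some untreated and dialyse the rest cold (14 kDa cutoff) against distilled water until the water's conductivity stays near that of fresh. Remeasure protein. Plasma's small solutes can suppress hydrolysis even when diluted, and mimic a substrate concentration effect.
- Dilute to 10, 20 and 40 g/L protein. Heat at pH 8 and 80 °C for 15 minutes to weaken protease inhibitors, checking a small portion for gelling first.
- Digest 100 mL of each at pH 8 and 55 °C with Alcalase at 2% of protein mass, titrating with 0.5 M NaOH. Run duplicates and enzyme-free controls. Include untreated plasma at 10 and 40 g/L, since dialysis may matter less for sheep than for bovine plasma.
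- Sample at 0, 15, 30, 60, 120 and 240 minutes. Stop at 90 °C for 10 minutes, spin and freeze-dry the supernatants.

Calculate degree of hydrolysis from base uptake, correcting for withdrawn samples, and compare ABTS activity at equal peptide concentration. Include a citrate blank, especially for metal chelation assays.

For the preparation you'll use routinely, choose the highest concentration that stirs well and keeps its soluble yield, and the earliest time at which activity levels off. Freeze the red cells too, as they offer more protein if yield becomes the priority.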